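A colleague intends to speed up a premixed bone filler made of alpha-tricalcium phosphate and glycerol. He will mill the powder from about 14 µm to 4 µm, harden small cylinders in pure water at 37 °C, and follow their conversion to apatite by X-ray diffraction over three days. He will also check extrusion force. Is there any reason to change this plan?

The plan is sound. Finer grinding does backfire in glycerol pastes of trimagnesium phosphate and diammonium hydrogen phosphate, where most of the struvite is lost, dittmarite increases and the leftover powder does not diminish. Those two products both require magnesium and ammonium, and his filler and bath supply neither.

For alpha-tricalcium phosphate, the familiar reasoning applies: smaller particles expose more surface and generally react sooner. His diffraction and extrusion measurements already cover conversion and handling. He should mill to 4 µm and proceed as planned.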